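A label fixes only some of a reagent's properties, and results can follow the rest. Resistant starch, for example, is measured as what survives digestion with amylase. Two enzyme lots of equal stated activity can give very different values for wholemeal, possibly because something in the flour hinders one lot. The kit controls scarcely move.

Worked case.

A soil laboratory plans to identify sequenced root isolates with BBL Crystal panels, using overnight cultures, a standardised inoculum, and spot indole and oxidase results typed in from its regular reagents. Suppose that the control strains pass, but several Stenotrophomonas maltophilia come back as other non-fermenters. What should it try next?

Fresh panels would leave the spot reagents unchanged, just as repeating a digestion leaves the enzyme unchanged. Here the oxidase reagent stands where the amylase did, and S. maltophilia is the wholemeal that the controls fail to represent. Sound panels might therefore be rejected.

In this species, oxidase can read positive with one product and negative with another, and that positive alone can redirect MicroScan to a different non-fermenter. The cause is unknown, and the consequence for Crystal needs checking. Since the known difference is between products, a new lot is not enough. Verify another manufacturer's test on standard controls and several confirmed S. maltophilia, then retest any misnamed isolates entered as positive. Recalculate those that turn negative, using the original wells. If oxidase was responsible, the sequenced name should return with high confidence.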